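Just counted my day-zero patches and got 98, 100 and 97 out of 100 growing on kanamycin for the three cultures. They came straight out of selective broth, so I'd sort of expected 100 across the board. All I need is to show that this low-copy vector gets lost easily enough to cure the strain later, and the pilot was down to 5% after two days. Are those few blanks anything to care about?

No, those are normal day-zero numbers. A low-copy plasmid throws off plasmid-free cells even under selection, and the occasional patch fails to transfer. With 100 colonies each, 97, 98 and 100 are indistinguishable, and a fall to anything like 5% makes your point easily.

Record the counts as they are and carry on. When you come to cure the strain, passage it for two days without kanamycin, streak for single colonies and patch about twenty onto kanamycin first and plain LB second, so growth on LB shows that the toothpick carried cells. Restreak a sensitive one, confirm the loss by PCR with the uncured strain as a positive control, and freeze it.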